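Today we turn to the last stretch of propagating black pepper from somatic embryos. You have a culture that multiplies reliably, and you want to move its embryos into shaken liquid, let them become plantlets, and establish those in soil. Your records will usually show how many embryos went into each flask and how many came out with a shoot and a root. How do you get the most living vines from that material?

Your most important decision is the sugar in the conversion flask. It feels natural to carry on with sucrose and raise it to 3%, and most embryos will indeed convert. However, they also keep proliferating, and the plantlets are glassier, with feeble taproots. Expect only about half to survive, even if you root them on charcoal medium first. Use glucose, and you get thick, branched taproots that carry nearly every plantlet through direct potting.

So choose a sugar for each stage. Multiply in the dark on hormone-free Schenk and Hildebrandt medium with 10 g/L sucrose, because 3% glucose suppresses multiplication. For conversion, make that medium as a full-strength, hormone-free liquid with 30 g/L glucose and no sucrose. Set the pH to 5.8 and autoclave for 15 minutes at 121°C.

Put about 50 mg of torpedo to cotyledonary embryos into 50 mL in a 250 mL flask. Shake at about 25°C with 16 hours of light daily, and change the medium after 15 days. At about 30 days, pot the green, thick-rooted plantlets in equal parts sand and potting soil. Reserve solid Woody Plant Medium with 2% sucrose and 0.1% activated charcoal for the poorly rooted ones. Keep the pots under moistened clear bags for 15 days, at the same temperature and day length and about 70% room humidity.

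Do not improvise with other sugars. Fructose gives thin roots, mixing it with glucose is worse than glucose alone, and maltose and sorbitol give unhealthy plants.

The evidence covers little beyond two related varieties in a controlled room, and the mechanism is unproven. Before scaling up, therefore, take at least three flasks each of glucose and sucrose through hardening. Score root thickness, branching and glassiness. Multiply the conversion fraction by the survival fraction, choose the higher yield, and divide your plant target by it to get your embryo requirement.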